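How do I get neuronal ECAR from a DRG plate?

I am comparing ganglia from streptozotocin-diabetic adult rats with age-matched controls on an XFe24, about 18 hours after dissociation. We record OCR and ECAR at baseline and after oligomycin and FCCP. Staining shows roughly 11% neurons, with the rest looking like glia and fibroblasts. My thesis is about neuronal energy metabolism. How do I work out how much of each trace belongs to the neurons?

Keep the mixed culture for now, and measure the other cells' contribution in sister wells from which you have washed the neurons. Expect both traces to be mostly neuronal, ECAR included.

A calculation from cell numbers, sizes and the glycolytic reputation of glia can assign them half the acidification. That can be far too high, probably because DRG neurons are so much larger. Purifying on that basis adds handling and may cost you the biggest neurons.

1. Clear myelin and debris by spinning through 15% BSA. Resuspend in medium containing 10% serum and cytosine arabinoside, and seed onto bare assay plastic. Coatings may hold the neurons down.

2. Soon afterward, rinse the sister wells several times with medium. Most neurons come away while the other cells stick. Work out the delay and rinse number in a stained pilot.

3. Incubate overnight and run both well types together with identical injections.

4. Fix, stain with NeuN and DAPI, and count the measured area. The washed wells must still hold plenty of non-neuronal cells, or a low signal tells you nothing.

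5. Using background-corrected rates per well, calculate share = (washed rate / mixed rate) × (non-neuronal count in mixed wells / non-neuronal count in washed wells). Do this separately for OCR and ECAR, at baseline and under stimulation. Residual neurons push the estimate up.

6. If the share is too small to account for the diabetes effect, skip purification. Otherwise, enrich or describe the results as mixed-culture rates.

For the main experiment, prepare one diabetic and one control rat together, run them on one plate, and analyze them as a pair. Normalize to total nuclei and check that neuronal proportions match at every timepoint.

The evidence behind this expectation is narrow, and diabetes could activate glia, so include washed wells from diabetic rats. Bear in mind that rinsing may remove satellite glia too, and that glia may behave differently alone.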